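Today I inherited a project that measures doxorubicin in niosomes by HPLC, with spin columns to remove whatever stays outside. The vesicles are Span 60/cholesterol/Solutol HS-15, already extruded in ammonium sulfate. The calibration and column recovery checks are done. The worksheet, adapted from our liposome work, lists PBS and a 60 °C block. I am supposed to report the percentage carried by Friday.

Whatever instrument I use, that incubation will cost me drug. These membranes let doxorubicin through unheated, and warming seems to collapse the gradient that retains it. I'll swap the outside solution for 0.1 M Tris at pH 9.0, add drug straight away and allow an hour in darkness at room temperature. Tris should give about twice what PBS would. I'll report vesicle-associated drug over total drug, alongside an all-Tris control, since some uptake happens without any gradient. Support for this is slim, so I'll also heat one tube to check.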